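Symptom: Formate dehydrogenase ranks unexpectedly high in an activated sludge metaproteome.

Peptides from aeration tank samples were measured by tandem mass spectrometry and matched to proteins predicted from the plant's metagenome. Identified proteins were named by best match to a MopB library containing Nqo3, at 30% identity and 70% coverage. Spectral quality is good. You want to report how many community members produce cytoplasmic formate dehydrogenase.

Possible cause: Some proteins may be the complex I subunit Nqo3/NuoG, which is common in aerobes. It shares the enzyme's fold and iron-sulfur domains, so it can receive the wrong name even when the library includes it. Good spectra cannot correct that name.

Remedy:

1. Retrieve the full gene behind every identification, including the strongest matches, and translate it with selenocysteine preserved.
2. Align these translations with characterized formate dehydrogenases and NuoG. Use a known structure to distinguish the metal-ligand position from the iron-sulfur cysteines.
3. Keep proteins with cysteine or selenocysteine at that position. Remove well-aligned proteins lacking both, and flag partial or ambiguous sequences as unresolved.
4. Compare your decisions with a tree and the source contigs. Neighboring complex I genes point to NuoG.
5. Recount the genomes with a retained, detected protein, both with and without unresolved cases.

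There is no established correction factor, so measure and report your own excluded fraction. A retained ligand does not demonstrate substrate, activity or reaction direction.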